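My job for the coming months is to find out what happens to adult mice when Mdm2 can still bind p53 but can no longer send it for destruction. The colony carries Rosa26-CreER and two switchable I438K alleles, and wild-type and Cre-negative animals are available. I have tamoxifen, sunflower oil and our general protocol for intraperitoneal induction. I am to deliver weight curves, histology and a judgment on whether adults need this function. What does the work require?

The general protocol is the first thing I have to replace. With intraperitoneal dosing, this genotype gets diarrhea and a damaged gut, and loses enough weight to reach humane endpoints. With identical doses placed subcutaneously, weight and gut sections are essentially normal, although the switch is efficient and p53 piles up. I could easily have labeled a survivable mutation lethal.

Would my controls have warned me? They would not, since none of them carries the induced mutation. They stay well whether the mutation is fatal alone or needs the procedure to make it so.

Perhaps oil in the abdomen stresses the intestine just as p53 climbs. Or perhaps the intestine gets more tamoxifen earlier, which could hurt sensitized cells or switch them quickly enough to uncover a real phenotype. I don't have to choose, because subcutaneous injection avoids the injury in either case.

First, I will select adults above 20 g and record starting weights and plasma values.

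Second, I will inject all groups under the skin, using 3 mg on day 1 followed by 2 mg a day through day 4, and weigh them daily with our humane endpoints in force.

Third, I will take tissues from an early subset for histology, Mdm2 recombination and p53 staining. Survival only means something if the switch took place.

Fourth, I will follow plasma chemistry. I expect liver enzymes to go up mildly and come back, and lipase to remain elevated as a sign of pancreatic damage, so I mustn't equate being alive with being unaffected.

Fifth, I will watch for hernias near the two-month mark, when some males reach endpoints irrespective of genotype.

Last, I will repeat the recombination assay at the end, as unswitched cells may have taken over tissues by then. I'll write the subcutaneous schedule into the study plan today.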